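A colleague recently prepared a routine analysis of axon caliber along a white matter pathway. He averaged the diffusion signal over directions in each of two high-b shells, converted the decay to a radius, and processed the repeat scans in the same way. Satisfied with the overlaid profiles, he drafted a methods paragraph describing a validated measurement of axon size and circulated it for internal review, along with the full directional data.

The draft's claim of validation goes beyond the analysis. Signal from other cells would be present at both visits and distort both profiles equally. The essential revision is to set his spherical-mean (SM) radius beside a spherical-variance (SV) radius, which must equal it under his single-cylinder model.

He should return to the directional data and fit spherical harmonics up to sixth order by Rician likelihood. Dividing the order-zero and order-two norms by the unweighted signal gives SM and SV. These should be pooled within segments until SNR is around 100 or better. A simulation at his noise level will show how much disagreement inflated SV could produce.

Next he needs the intra-axonal parallel diffusivity D∥, from a standard-model fit at b ≤ 6 ms/µm². Lacking those shells, he can try 2.0–2.6 µm²/ms. Both radii follow from r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with y = √b·SM for one and y = b^(3/2)·SV/(2bD∥ − 3) for the other. Here κ = 7γ²G²δ/(48D₀) combines the gyromagnetic ratio, gradient amplitude, pulse duration and D₀ ≈ 2.5 µm²/ms.

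The revision should show paired tests for every segment and, for every subject, Lin's concordance between profiles and its ratio to Pearson correlation. I would accept no systematic offset, with agreement close to his scan–rescan agreement, as support for the model, though not proof of specificity. Any discrepancy calls for varying both diffusivities, chiefly D∥, and plotting the gap against dispersion. Closing it with an unrealistic diffusivity does not count.

If it remains, he should describe both results as effective MR radii. He should resist simply substituting SV, which discards somas but retains signal from thick, imperfectly isotropic glial processes. Those can push both estimates upward, ordinarily SM faster, although uncertain relaxation and exchange rates leave their role unsettled.

Finally, he should exclude crossing or strongly dispersed fibers and confirm that δ ≫ r²/D₀ and that extracellular signal is negligible.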